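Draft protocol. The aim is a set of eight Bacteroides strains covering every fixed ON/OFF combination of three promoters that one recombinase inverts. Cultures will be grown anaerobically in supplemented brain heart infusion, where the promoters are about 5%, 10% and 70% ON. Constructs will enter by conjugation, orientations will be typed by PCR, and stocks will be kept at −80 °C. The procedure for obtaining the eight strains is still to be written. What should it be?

Comments. The set requires several uncommon states to coincide. Fixing a fluctuating population captures its existing mixture, and independent rarities multiply. Simply deleting the recombinase would therefore return mainly the commonest combination. Assuming independence, your rarest is 0.05 × 0.10 × 0.30, or 0.15%, and you would need about 2,000 independent deletants for a 95% chance of finding it.

Instead, let one deletant switch again temporarily. Recombinase carried on a plasmid can erase the native preference, perhaps because more enzyme is made, so that one parent can yield the rare combinations too.

1. Confirm one markerless deletant, in any orientation.
2. Introduce the recombinase gene, with a working promoter, on a replicating shuttle plasmid, and grow under selection.
3. Run orientation PCR beside the parent and wild type. Passage longer or adjust expression until all three promoters show both orientations well.
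4. Passage several cultures without antibiotic, plate, and patch for sensitive clones.
5. Type a first batch, estimate the frequency p of the scarcest combination, and screen ln(0.05)/ln(1 − p) clones. Build any that never appears by allelic exchange.
6. Keep several isolates of each, confirming plasmid loss and stable orientations.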